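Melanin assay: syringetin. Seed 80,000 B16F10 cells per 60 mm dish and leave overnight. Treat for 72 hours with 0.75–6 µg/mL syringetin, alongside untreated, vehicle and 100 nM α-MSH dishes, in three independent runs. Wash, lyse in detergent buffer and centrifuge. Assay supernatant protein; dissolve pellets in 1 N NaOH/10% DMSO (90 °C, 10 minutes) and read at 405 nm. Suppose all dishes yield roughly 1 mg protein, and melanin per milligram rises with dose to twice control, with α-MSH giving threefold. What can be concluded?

Protein yield is roughly 1 mg in every dish. This matters because melanin is expressed per milligram, so cell loss or slowed growth could inflate the ratio by shrinking its denominator. Producing a twofold rise that way would require protein to fall by about half, and it has not fallen. The cultures have expanded many times over from 80,000 cells and reached similar mass at all doses, making appreciable toxicity an unlikely explanation. Melanin per dish has itself doubled, and the α-MSH response confirms that the cells and assay are working.

Syringetin increases the melanin content of B16F10 cells dose-dependently, to about twice control at 72 hours, compared with threefold for 100 nM α-MSH.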